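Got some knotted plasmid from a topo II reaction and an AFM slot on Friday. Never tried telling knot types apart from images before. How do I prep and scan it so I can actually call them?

Nick the plasmid first, if it isn't already, because supercoil crossings obscure the knot. Use a nicking enzyme, remove protein with SDS and proteinase K, and clean up. Before Friday, run a slow agarose gel without ethidium beside nicked unknotted plasmid. The ladder tells you which crossing numbers to expect.

Deposit 5 to 10 ng on freshly cleaved mica in about 20 µL of 10 mM Tris, pH 7.4, with 25 mM magnesium chloride, which gives more open molecules and fewer stray crossings than nickel. Wait five minutes, then rinse and image in 20 mM HEPES, pH 7.4, with 3 mM nickel chloride. If too little sticks, deposit directly in the nickel buffer for 10 to 20 minutes.

Use PeakForce or gentle tapping with a 1 to 2 nm tip, aiming below 100 pN. Survey at 2 µm, then zoom to 1 nm per pixel or finer. Rescan at 90 degrees to confirm crossings.

Trace each molecule and compare height profiles along both strands at every crossing, where the upper strand usually shows the broader hump. Three alternating crossings make a trefoil, but accidental overlaps add extras, so use Topoly on traces with crossing heights assigned for harder cases. Leave ambiguous molecules uncalled, since one wrong crossing can change the knot, and image the unknotted control too.

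If crossings stay unreadable, RecA coating makes them easier to see.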